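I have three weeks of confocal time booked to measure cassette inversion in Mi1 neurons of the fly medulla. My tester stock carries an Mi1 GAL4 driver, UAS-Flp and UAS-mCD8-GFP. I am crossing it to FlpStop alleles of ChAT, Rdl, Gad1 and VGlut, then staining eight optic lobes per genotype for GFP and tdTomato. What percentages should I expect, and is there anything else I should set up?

Expect two very different outcomes. Mi1 is cholinergic and also expresses the GABA receptor Rdl, so ChAT and Rdl should label roughly 70–95% of cells. Gad1 and VGlut specify transmitters that Mi1 does not use, and you should expect no red Mi1 cells from either. The likely, though unproven, reason is that silencing of the host locus extends to the reporter despite its own UAS.

The most useful addition is to cross Gad1 and VGlut to nSyb-GAL4 with UAS-Flp today, so those brains are ready for your booking. Each sound allele should label many neurons in its own reproducible pattern. Stain your ChAT cross in the same batch as the control for driver and Flp.

Score double-positive cells over GFP-positive cells per brain, as a lower bound on inversion. When both controls label, a zero in Mi1 is a valid result. Darkness with nSyb-GAL4 points to the stock or cross, while darkness with ChAT points to the driver, Flp or staining. To learn whether dark Mi1 cells inverted, sort them and run orientation-specific PCR.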